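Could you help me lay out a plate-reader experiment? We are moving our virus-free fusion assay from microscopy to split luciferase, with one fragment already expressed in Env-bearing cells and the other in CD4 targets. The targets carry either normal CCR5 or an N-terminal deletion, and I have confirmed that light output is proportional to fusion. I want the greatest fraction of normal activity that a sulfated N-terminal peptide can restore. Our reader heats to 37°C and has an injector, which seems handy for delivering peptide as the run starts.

Put the peptide in when you combine the cells, and give that mixture a cool incubation before it reaches the reader. Although peptide binds rapidly, the deleted receptor seems to need hours to engage, and it apparently cannot start without bound peptide. Injecting at 37°C probably lets Env inactivate before assembly is complete, which can cost you severalfold in rescue. Precooling without peptide will not fix that.

1. Determine the warmest temperature that prevents fusion for each target, testing the deletion with peptide present. Expect around 27°C for the deletion and 18°C for normal CCR5. Use separate plates, because 18°C is too cold for good engagement of the deletion.
2. Measure surface coreceptor, and match or report it. A twofold gap can matter greatly.
3. Mix the cells with peptide, starting at 200 μM. Prepare deletion wells without peptide, normal CCR5 wells, and blanks with Env-negative effectors.
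4. Keep each plate at its arrest temperature for two hours.
5. Add a saturating gp41 fusion inhibitor to control wells immediately before warming. Their signal should stay at blank level, showing that nothing fused early.
6. Move the plates to 37°C for two hours, leaving the peptide in, and read them at the same temperature with identical substrate timing.
7. Using blank-corrected light, L, calculate percent rescue as 100 × [L(deletion with peptide) − L(deletion alone)] / L(normal). Keep cell numbers, contact and reporter expression comparable, since the reader cannot count cell pairs.

Extend the hold until rescue stops rising before you call it the maximum. The schedule has little evidence across different Envs, so also run direct 37°C coculture and peptide added for just the last 30 minutes of the hold. An Env that already uses peptide well will gain less. Present your value as what the peptide can achieve given time to assemble, since it does not measure efficiency at body temperature.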